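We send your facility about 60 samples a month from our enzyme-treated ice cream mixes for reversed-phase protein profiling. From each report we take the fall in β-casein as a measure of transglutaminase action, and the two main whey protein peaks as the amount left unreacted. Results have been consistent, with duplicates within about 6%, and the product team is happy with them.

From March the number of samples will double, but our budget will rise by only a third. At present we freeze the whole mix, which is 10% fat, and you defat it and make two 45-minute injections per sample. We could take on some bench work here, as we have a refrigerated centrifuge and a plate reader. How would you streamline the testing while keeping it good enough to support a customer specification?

First, the whey peaks alone can't support a specification for unreacted protein. They can hold steady or grow as it is lost, probably because cross-linked products elute underneath, biasing both duplicates alike. Specify β-casein loss, and if whey matters, check a dose series by calibrated SDS-PAGE.

I'd drop to one injection per sample and defat at your site. Single injections alone keep instrument time at today's level, and your agreement supports them. Keep duplicates for every tenth sample and results near the specification limit.

Stop the enzyme consistently, spin fresh mix at about 5,000 g for 30 minutes at 4 °C, and freeze the skim. Homogenised fat carries protein away, so first compare both preparations on about 20 samples. If they disagree, leave defatting with us.

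Report against an untreated mix from the same batch, and include a frozen control in every shipment to establish the between-run precision your specification must allow for.

If costs remain too high, we could validate a 20 to 25 minute gradient. Skip the plate reader, since general protein assays can't distinguish these proteins.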